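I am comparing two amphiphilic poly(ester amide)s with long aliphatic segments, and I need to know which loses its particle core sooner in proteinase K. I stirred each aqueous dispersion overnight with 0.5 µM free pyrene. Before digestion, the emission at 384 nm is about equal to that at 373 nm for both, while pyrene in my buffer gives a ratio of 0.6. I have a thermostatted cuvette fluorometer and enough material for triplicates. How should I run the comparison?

Use the ordinary pyrene release assay and expect the ratio to fall. Poly(ester amide) particles need a different reading when a pyrenylmethyl end group already reports water-like surroundings in the intact state. There the ratio climbs from about 0.61 and may peak before degradation ends. Your free pyrene starts near 1.0, far above your buffer value, so it occupies a nonpolar environment that digestion can take away.

1. Prepare triplicates of both dispersions at the same polymer and pyrene concentrations, and equilibrate them in capped cuvettes at 37 °C.
2. Include particles without enzyme, pyrene in buffer, and pyrene with enzyme alone. The last shows whether binding to protein shifts the value you should expect after release. Use dye-free blanks to subtract background.
3. Excite near 335 nm and scan 350–450 nm with an emission slit narrow enough to resolve the bands. Calculate R = I(384 nm)/I(373 nm), checking the positions of the maxima and keeping the settings fixed.
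4. Record R(0), add the same amount of enzyme to each digest, and scan every few minutes. Lengthen the interval once you know the pace, and continue until R levels off.
5. Plot R against time. A decline toward the particle-free value that is absent from the enzyme-free control indicates loss of the hydrophobic cores.
6. Find the time at which each curve crosses [R(0) + R(free)]/2, where R(free) comes from pyrene with enzyme alone. The polymer that gets there sooner loses its nonpolar environment faster, provided the difference exceeds the scatter among replicates.

Report this as the half-time of the fluorescence change, because pyrene's partitioning and brightness keep R from being proportional to the polymer remaining. Light scattering on parallel samples can confirm that particles are disappearing, and mass spectrometry can confirm that chains have been cut.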